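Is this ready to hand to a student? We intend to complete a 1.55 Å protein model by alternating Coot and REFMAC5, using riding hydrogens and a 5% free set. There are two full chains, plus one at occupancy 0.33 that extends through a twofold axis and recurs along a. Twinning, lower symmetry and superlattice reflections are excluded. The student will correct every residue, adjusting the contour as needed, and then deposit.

Not every chain in that plan has its space to itself. Whenever a measurement pools different occupants of one location, it shows them on top of each other, and a threshold cannot sort equally weak signals by owner.

Your partial chain and its symmetry mate are two such occupants. The student may fit a convincing rotamer into the mate's density and deposit it as a correction. Add a temporary supercell stage before handing this over.

Have the student set a′ = 3a and arrange the three sites as one orientation, the opposite orientation and a gap. Confirm that the existing space group produces this without clashes. The partial chain is entered once, the others at all three translations, and everything gets full occupancy.

Next, reindex to (3h, k, l). Completeness will drop to a third, as it should. The existing free set must be preserved, with flags extended over the unmeasured reflections too. REFMAC5 then fills those terms from the model, giving separate density for each orientation. A good-looking fit is partly self-fulfilling, so require geometry checks every round.

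Only one copy of each ordered chain should be edited, with its translations regenerated before each NCS-restrained refinement. At the end, delete the duplicates, restore the original cell and the 0.33 occupancy, run REFMAC5 once, and check R-free and difference density before depositing.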